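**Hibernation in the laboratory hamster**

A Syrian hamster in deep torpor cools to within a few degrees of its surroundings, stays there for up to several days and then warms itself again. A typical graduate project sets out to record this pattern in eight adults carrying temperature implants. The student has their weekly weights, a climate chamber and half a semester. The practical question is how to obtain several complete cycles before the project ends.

Ration the food once the animals have had three full weeks of cold. A generous supply seems sensible for a species that eats between bouts, but it stretches the wait from about one month to three.

1. Secure permission specifically for underfeeding in the cold, which can end in fatal failure to arouse. Set weight-loss and bout-duration thresholds for rewarming and refeeding.
2. Keep each hamster alone at 5 °C under eight hours of daily light, normally fed and always watered, through day 20. After just one cold week, expect only about half to sustain cycling.
3. Aim for 115–135 g by day 21, since animals over 140 g often do poorly.
4. Take away stored food without disturbing the nest. Provide 10 g that day, 5 g the next and 3 g on every later day.
5. Anticipate torpor about ten days into rationing. Log temperature at least every 90 minutes and count only self-terminated bouts.
6. Observe torpid animals for five minutes daily, calling a veterinarian immediately if breathing is undetectable.

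This schedule comes from one laboratory, so test it locally first.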